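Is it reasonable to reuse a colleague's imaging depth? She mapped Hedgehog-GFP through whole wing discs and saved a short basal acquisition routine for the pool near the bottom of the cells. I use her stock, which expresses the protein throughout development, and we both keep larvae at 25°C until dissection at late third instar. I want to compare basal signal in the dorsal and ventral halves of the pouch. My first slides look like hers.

Yes, use her routine. Borrowing an imaging depth causes trouble when the samples have different expression histories. In particular, long-expressed Hedgehog builds up on basal membranes under an endocytosis block, whereas Hedgehog induced at the start of that block appears in puncta that favour the apical side. Someone following only the new protein would miss much of it at the base.

Your larvae express throughout development under the same conditions as hers. You are measuring the very steady-state pool that she mapped, so her map applies.

Locate the basal surface with a cortical stain and set the depth relative to that surface, since the pouch curves. Capture both halves with identical, unsaturated settings. Place equal regions at matching distances from the producing cells, subtract background, and calculate a dorsal-to-ventral ratio for every disc. Treat discs as your replicates, and test whether the mean log ratio differs from zero. Exclude folded or torn tissue by a rule chosen beforehand. You can then report the result as a comparison of steady-state basal Hedgehog-GFP.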